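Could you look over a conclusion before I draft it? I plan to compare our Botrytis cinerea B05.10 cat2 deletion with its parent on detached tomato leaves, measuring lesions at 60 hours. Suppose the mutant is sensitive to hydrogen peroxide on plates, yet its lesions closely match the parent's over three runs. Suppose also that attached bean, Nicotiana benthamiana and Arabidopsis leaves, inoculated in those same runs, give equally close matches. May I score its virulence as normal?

Yes, score it as normal. A reassuring result on detached tomato is misleading when it is the only evidence for a mutant impaired in detoxifying reactive oxygen species. B05.10 strains lacking SOD1, in particular, can look almost healthy there while performing poorly on attached leaves of other hosts.

Your design already includes attached bean, N. benthamiana and Arabidopsis, which are the leaves that expose such defects. With agreement on all of them, the tomato reading stands, whatever makes that assay insensitive for other mutants. The plate result is no contradiction, because cat2 is peroxide-sensitive in culture and still infects all four hosts normally.

Finish the analysis in the usual way. Average the inoculations for each strain within each plant, then fit strain, host and their interaction, allowing for run and plant. Give the mutant-to-parent difference and its confidence interval for each host, and report the peroxide sensitivity separately.

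You need no further infection assay. Write that CAT2 is dispensable for lesion formation by B05.10 on these four hosts under your conditions.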